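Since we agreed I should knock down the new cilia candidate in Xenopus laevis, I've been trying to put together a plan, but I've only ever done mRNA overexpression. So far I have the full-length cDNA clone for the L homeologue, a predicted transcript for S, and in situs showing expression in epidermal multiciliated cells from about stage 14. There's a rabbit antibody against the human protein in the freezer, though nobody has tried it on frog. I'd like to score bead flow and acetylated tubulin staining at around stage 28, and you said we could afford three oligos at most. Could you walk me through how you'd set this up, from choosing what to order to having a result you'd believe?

I'd order two non-overlapping morpholinos, each matching both L and S, plus the standard control. First check S expression on Xenbase and sequence both target regions from our frogs, using 5' RACE if needed, since the prediction may be wrong.

Make one a 25-mer translation blocker and the other a splice blocker that skips an early exon to cause a frameshift. If maternal RNA is abundant, choose a second 5' UTR blocker instead. If L and S are too divergent, buy one for each, co-inject them, and confirm with F0 CRISPR. Map the targets onto the genome before ordering, because even a translation blocker can cause intron retention if it spans an exon junction, or skipping if it binds within an internal exon.

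- Titrate 5, 10 and 20 ng per blastomere, in 5 to 10 nl, into both ventral animal cells at the eight-cell stage to target epidermis. Include 100 pg of membrane GFP mRNA, and use the lowest effective dose, with matched control and uninjected siblings.
- Confirm missplicing of both homeologues by RT-PCR and sequencing. Check the translation blocker too, at the working dose, with primers in the flanking exons to catch longer or shorter products. Use DNase and a no-RT control, since genomic DNA mimics retention. Try the antibody on a western, with overexpressing embryos as the positive control. If it fails, test the translation blocker against a target-site GFP reporter, though that won't prove endogenous knockdown.
- At stage 28, film fluorescent beads along the flanks of anaesthetised embryos, then fix in MEMFA for acetylated tubulin and phalloidin. Avoid methanol, which ruins phalloidin staining.
- Score blind, using about 20 embryos per condition in each of three clutches. Count multiciliated cells as well as assessing their cilia, to separate specification from ciliogenesis. Slow flow with normal cilia suggests a beating or polarity defect.
- Rescue with 50 to 500 pg of L mRNA, removing the 5' UTR and silently mutating any remaining target sequence. Include an mRNA-only group.

Dissolve the oligos at 1 mM in water without DEPC, and heat at 65°C for five minutes before use.

I'd believe the result when both oligos give the same defect in GFP-positive cells, unlabelled neighbours look normal, and the mRNA substantially restores flow.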